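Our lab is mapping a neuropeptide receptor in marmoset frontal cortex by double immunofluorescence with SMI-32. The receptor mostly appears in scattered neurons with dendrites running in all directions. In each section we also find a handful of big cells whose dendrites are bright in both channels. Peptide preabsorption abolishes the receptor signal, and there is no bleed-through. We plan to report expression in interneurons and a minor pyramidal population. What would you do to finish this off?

Images like yours can arise in two ways. Some pyramidal cells may carry the receptor, or it may be confined to interneurons, a few of which stain with SMI-32. That antibody labels certain large multipolar neurons, and although they are uncommon, they could make up your entire handful. Size cannot separate the explanations, since SMI-32 staining rises with size, and your controls pass either way.

For now, write "large SMI-32-positive neurons of undetermined type," and avoid even "putatively pyramidal." Check whether obvious pyramidal neurons nearby are receptor-negative. Follow each shared dendrite to its soma in a confocal stack, looking for a pyramidal body and one dominant dendrite aimed at the pia. Then pair the receptor with neurogranin in neighboring sections, leaving the receptor protocol unchanged.

Pyramidal shape with neurogranin overlap supports your claim. Radiating dendrites without overlap mean "multipolar neurons, probably interneurons," and disagreement leaves the matter unresolved. This caution rests on limited, qualitative macaque evidence, so let these checks decide whether it holds in marmosets.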